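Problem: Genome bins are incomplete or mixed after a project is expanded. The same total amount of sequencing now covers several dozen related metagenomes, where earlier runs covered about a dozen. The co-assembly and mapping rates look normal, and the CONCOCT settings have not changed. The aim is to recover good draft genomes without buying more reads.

Likely cause: Per-sample coverage is near zero, where noise and pseudocounts distort CONCOCT's log-transformed profiles.

Remedy: For existing data at 1–2× per sample, rebin raw per-sample read counts with a multinomial mixture such as MetaGen, which benefits from many samples. For future CONCOCT runs, divide a 120× budget among roughly 10–20 contrasting samples, and keep a separate coverage column for each.

Check: Reports of this effect are inconsistent. Simulate your total depth at several sample counts, and compare binning precision and recall before changing the design.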